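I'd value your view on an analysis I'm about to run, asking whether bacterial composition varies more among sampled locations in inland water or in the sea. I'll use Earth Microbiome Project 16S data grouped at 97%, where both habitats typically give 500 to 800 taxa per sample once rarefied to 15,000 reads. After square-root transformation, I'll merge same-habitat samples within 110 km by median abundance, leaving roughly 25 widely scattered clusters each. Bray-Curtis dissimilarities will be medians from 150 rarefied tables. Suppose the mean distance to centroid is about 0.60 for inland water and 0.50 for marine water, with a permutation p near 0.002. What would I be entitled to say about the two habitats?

Consider a bacterium on its way into this dataset. It has been growing under local salinity, nutrients and grazing when it is scooped into a bottle. Over the next minutes, light and temperature change and it adjusts its transcription, but its 16S genes stay the same. Once filtered and frozen or preserved, it stops dividing, and its DNA still records its presence. A warm wait of many hours could let opportunists multiply, and different filters could retain different cells. To explain the result, however, such handling would have to scatter inland communities much more than marine ones. Centroid distances of 0.60 and 0.50 correspond roughly to pairwise dissimilarities of 0.87 and 0.72, so marine locations share about twice as much transformed abundance. Ordinary collection delays are unlikely to produce that gap.

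The cell's sequence must next survive the draw of 15,000 reads. In a richer community, a rare organism is more easily caught at one location and missed at another, which inflates Bray-Curtis dissimilarity, particularly after square-root transformation. This could masquerade as turnover if one habitat were substantially richer. Here both yield 500 to 800 taxa at the same depth, so the inflation should be similar, with any remainder probably well below 0.10. Equal cluster numbers likewise balance the small bias from estimating centroids.

The supported conclusion is that bacterial composition varies more among the sampled inland-water locations than among the sampled marine ones, with a mean distance to centroid greater by 0.10, or 20% on this scale, and p near 0.002. This fits the contrast between isolated, chemically varied inland waters and a more connected sea, although the analysis does not establish the cause. The statement applies to 97% OTUs in these roughly 110 km clusters and does not imply greater diversity within individual inland samples.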